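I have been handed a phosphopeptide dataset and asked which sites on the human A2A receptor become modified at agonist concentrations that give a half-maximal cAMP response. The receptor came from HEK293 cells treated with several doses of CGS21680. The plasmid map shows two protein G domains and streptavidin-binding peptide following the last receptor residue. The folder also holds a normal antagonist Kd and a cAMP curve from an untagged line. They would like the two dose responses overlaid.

Data like these arise by stimulating cells, pulling out the receptor by its tag and digesting it, so every receptor peptide describes the fusion protein. My cAMP curve describes a different molecule. That matters because this cassette on the A2A tail weakens agonist potency around twentyfold, probably by hindering Gs. Antagonist affinity stays normal, so the Kd cannot reassure me. A supposedly half-maximal dose may barely have raised cAMP.

Before overlaying anything, I need full CGS21680 curves from about three tagged clones and untagged controls. I will match Bmax so that surplus receptor cannot disguise a defect, then divide tagged EC50 by untagged EC50. I want a value near one, within clonal scatter, and similar maxima.

I expect to need new samples, since rescaling the dose axis cannot recover normal phosphorylation. I will put protein G, a TEV site and the peptide ahead of the receptor, where signalling is preserved even though A2A lacks a signal peptide, and repeat those checks. Even then, normal cAMP will not prove normal phosphorylation, and immature intracellular receptor will contribute peptides.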